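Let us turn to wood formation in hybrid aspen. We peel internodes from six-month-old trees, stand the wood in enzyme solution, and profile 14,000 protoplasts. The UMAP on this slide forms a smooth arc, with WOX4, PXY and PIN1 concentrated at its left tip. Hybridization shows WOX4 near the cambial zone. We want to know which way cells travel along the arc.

You probably want to say left to right. But most cambial initials went into the bin with the bark, and ray parenchyma also expresses these genes. That tip could be a destination. The hybridization cannot settle it, because rays pass through the youngest xylem, and a smooth arc can conceal two similar lineages.

So we name the endpoints first. Laser-microdissect fibers from transverse sections, pitted vessels from tangential sections, and rays from the center of tangential sections, where they do not overlap fibers. Sequence three replicates of each. Correlate every cluster with every reference across all genes. Then count shared upregulated genes, using adjusted P below 0.05 and at least twofold enrichment. Assign a name when both measures agree.

If the left tip matches rays, development runs toward it. Search the remaining clusters for separate ray and fusiform origins, where meristem gene sets peak.

Results from other labs are mixed, and nobody knows how common this reversal is. Check your own cluster for photosynthesis genes, which rays express, and omit arrows if the evidence stays ambiguous.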